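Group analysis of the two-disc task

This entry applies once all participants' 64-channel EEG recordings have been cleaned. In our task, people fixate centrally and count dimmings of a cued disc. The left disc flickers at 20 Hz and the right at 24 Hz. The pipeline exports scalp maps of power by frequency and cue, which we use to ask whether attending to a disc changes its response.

A response that peaks opposite its disc can show its attention effect on the disc's own side.

1. Keep every electrode, because choosing the strongest, even across pooled cues, can miss the effect.
2. Compute attended versus unattended paired t-values per disc to isolate attention.
3. Sum same-sign neighbours passing p < .05, since effects span electrodes.
4. Randomly sign-flip participants' difference maps 1,000 times, retaining each maximum absolute sum, to estimate chance.
5. Require cluster p < .025, because there are two discs.
6. Plot differences alongside responses, since ipsilateral effects are not well established.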